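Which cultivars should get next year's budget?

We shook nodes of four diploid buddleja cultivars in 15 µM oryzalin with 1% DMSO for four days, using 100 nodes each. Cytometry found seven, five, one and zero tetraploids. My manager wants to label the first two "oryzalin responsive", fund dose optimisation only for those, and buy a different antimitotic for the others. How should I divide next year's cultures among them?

Best answer: Hold off on that split, because you haven't yet measured responsiveness. Nodes swirled in medium with solvent sometimes give tetraploids and mixoploids with no drug present, even from diploid axillary buds. Your leading cultivars might simply double more readily under that handling, and you would be optimising an ingredient that had contributed nothing. Such small counts also make the ranking noisy.

Spend the first part of the budget this way.

1. Above all, pair each cultivar's treatments with its own DMSO-only flasks, run on the same shaker for the same days and subcultured alike. Little is known about how common background doubling is, so one cultivar cannot stand in for another. Test the mother cultures for mixoploidy too.
2. Allocate as many nodes to each control as to each treatment. Zero polyploids in n shoots still allows a rate of roughly 3/n at 95% confidence, so aim for at least 60 survivors.
3. Use several oryzalin doses. An upward trend is good evidence of activity, and a flat response well above the control could be saturation.
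4. Put one shoot from every survivor through the cytometer, including all controls. Keep separate totals for tetraploids, mixoploids and octoploids.
5. Work out treated minus control tetraploid yield, both per node started and per survivor, with confidence intervals and Fisher's exact test. Do this for deaths as well, since losses in shaken flasks can be large and erratic without oryzalin.

Then fund the combinations with the largest convincing gains over their controls. Where gains are slight, try exposure on solid medium, with its own control, before abandoning a cultivar.

For now, tell your manager that oryzalin has been shown neither to work nor to fail in any of the four. Keep the tetraploids, since stable ones are good breeding material however they arose.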